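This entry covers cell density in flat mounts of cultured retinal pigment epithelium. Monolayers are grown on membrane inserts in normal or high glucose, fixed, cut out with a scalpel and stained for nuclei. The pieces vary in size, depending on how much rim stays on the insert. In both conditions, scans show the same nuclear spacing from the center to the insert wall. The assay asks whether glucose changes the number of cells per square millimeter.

1. Divide each piece's cell count by its own area. This is valid because density is uniform across these membranes. Uneven trimming biases density when the lost edge differs from the rest, as with the sparse peripheral ganglion cells of a dissected retina, and such samples need a shared anatomical region. Here, trimming removes cells and area in proportion.
2. Leave folds and tears out of both count and area, since they cannot be scored reliably.
3. Compare densities using one value per independent culture. Avoid raw totals, which depend on the size of the piece.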